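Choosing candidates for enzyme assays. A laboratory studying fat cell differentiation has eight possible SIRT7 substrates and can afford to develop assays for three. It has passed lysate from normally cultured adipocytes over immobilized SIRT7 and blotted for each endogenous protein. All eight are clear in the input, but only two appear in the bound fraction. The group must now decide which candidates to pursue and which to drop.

These blots cannot yet justify dropping anything. An enzyme often binds its substrate more tightly than its product, so a protein that is efficiently deacylated in the cell may be missing from the beads. Meanwhile, partners that bind regardless of acylation can head the list. Input bands do not distinguish these cases. The essential correction is to inhibit deacylation before harvest, since inhibitors in the lysis buffer cannot recover a lost modification.

1. Culture the cells with 10 mM nicotinamide for 24 hours, alongside matched vehicle controls. Adjust this starting exposure according to viability and the candidates' acylation and abundance.
2. Lyse for 30 minutes on ice in 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors. Clarify at 14,000 × g for 10 minutes. Reserve nuclear extraction for candidates that remain in the pellet.
3. Combine about 500 µg of each lysate with 30 µg immobilized SIRT7, and separately with tag-only resin. Incubate overnight at 4°C without adding NAD⁺, then wash five times in the same buffer.
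4. Blot the bound fractions and express each signal relative to the input from the same lysate, as treatment may shift protein levels.
5. Immunoprecipitate the candidates from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A. These preserve modifications, although their value during bait binding is untested. Probe for several acyl groups, because propionylation can rise while acetylation stays barely detectable.
6. Favor candidates whose acylation and specific capture both increase. Regard nonbinders whose acylation did not rise as unresolved.

The resulting shortlist is provisional. The approach has only qualitative support from a single enzyme and prey pair, and nicotinamide acts across the sirtuin family. The planned deacylation assays must establish whether SIRT7 acts on each protein and which group it removes.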